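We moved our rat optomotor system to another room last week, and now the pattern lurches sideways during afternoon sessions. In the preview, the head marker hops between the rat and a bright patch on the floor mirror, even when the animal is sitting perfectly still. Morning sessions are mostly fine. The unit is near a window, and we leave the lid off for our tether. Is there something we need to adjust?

Yes, you need to block the window light. Afternoon sun is almost certainly reflecting off the floor mirror, and the tracker is mistaking that patch for the rat. Because the pattern is centered on the tracked head position, it lurches whenever the marker hops.

To confirm, hold cardboard between the window and the arena while it's happening. The patch should vanish and the marker should settle. Then work through these steps.

1. Cover the window with a blackout blind, or move the unit away from daylight. Slatted blinds tend to leak bright streaks.
2. Make an opaque lid with a matte underside and an opening wide enough for the tether to move freely, keeping the camera view and ventilation clear. A blackout curtain around the rig also works.
3. If a patch remains, switch off the room lights one at a time and shield whichever is responsible.
4. Once the lighting is stable, lock the camera exposure and gain, reset the detection threshold, and retake the background image if your software uses one.
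5. Check with a tethered rat at the worst time of afternoon, making sure the marker stays on its head as it turns.

Repeat the afternoon sessions run since the move, and review the morning videos too. Stray daylight lowers stripe contrast, so it can affect thresholds even when tracking looks fine.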